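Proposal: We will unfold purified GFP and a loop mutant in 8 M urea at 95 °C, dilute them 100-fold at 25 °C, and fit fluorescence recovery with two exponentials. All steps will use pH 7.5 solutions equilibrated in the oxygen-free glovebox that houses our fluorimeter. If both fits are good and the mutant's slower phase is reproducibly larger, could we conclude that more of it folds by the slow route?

Review: This analysis assigns the whole signal to two processes chosen in advance. Any third source of signal would be absorbed into their rates and amplitudes, perhaps without spoiling the fit. With GFP there is a candidate. Typically 10–20% of recovery arrives at about 0.02 min⁻¹, probably because immature molecules refold and then complete their chromophores. In air, a mutant richer in such molecules could pass for a slower folder.

Completing the chromophore requires molecular oxygen, however, and these samples have none from denaturation onward. Immature molecules will stay dark, so the rise reports the refolding of protein that was already mature. I support the conclusion. Keep the two-exponential fit, and report each amplitude divided by their sum as that route's share.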